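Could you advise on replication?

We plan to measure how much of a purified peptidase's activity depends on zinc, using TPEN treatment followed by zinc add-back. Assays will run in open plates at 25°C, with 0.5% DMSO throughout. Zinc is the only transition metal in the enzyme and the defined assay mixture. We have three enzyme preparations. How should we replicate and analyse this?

Solvent inhibition is the usual worry, but your DMSO is matched in every well. You are, however, assigning everything one blocker removes to one target, which misleads when a second susceptible target feeds the readout. In oxygenated cells, TPEN also traps Cu(I) as Cu(II), and zinc loading prevents that, so attribution requires a copper-selective chelator such as PSP-2 and its loaded form.

Your mixture has no copper to capture, nor manganese or iron, so the ordinary design holds. Run vehicle, TPEN and add-back in triplicate for each preparation. Average the wells' initial rates, express them relative to that preparation's vehicle, and report inhibition and recovery with the three preparations as your replicates.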